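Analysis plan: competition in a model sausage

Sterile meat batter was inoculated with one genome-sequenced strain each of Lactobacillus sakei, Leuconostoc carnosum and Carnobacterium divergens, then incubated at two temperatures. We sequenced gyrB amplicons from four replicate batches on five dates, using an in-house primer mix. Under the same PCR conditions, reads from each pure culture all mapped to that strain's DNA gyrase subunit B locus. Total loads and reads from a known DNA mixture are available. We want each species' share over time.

We will estimate proportions directly from gyrB counts. Broad degenerate primers can also amplify the paralogue parE in Firmicutes, sometimes as the main product, and in that case reads from both genes must be summed. Here, every strain in the system gave only gyrB with the primers and conditions actually used. There is no second product to recover, so the standard calculation applies.

1. We will extract gyrB from the three genomes, trim each sequence to the amplified region and label it by species.
2. Reads will be quality filtered, denoised and screened for chimeras. We will record the number retained per sample and flag libraries too shallow to measure minor members.
3. Variants will be assigned to the three references. Because the exact strains are known, we expect exact or nearly exact matches. Any abundant unmatched sequence will be examined as a possible contaminant or artefact.
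4. Each species' proportion will be its gyrB reads divided by all assigned gyrB reads in that sample. No adjustment based on read shares from other primer sets will be applied.
5. The known DNA mixture will go through the same pipeline. We will compare observed and expected proportions and report any consistent bias, since even a single target can amplify unequally among species.
6. We will plot proportions over time for each temperature and compare treatments with the batch as the unit of replication. Repeated samples from one batch will not be treated as independent.
7. Proportions will be multiplied by total load to give approximate population sizes. This will help distinguish a species that is declining from one that is merely being outgrown.

We will describe the estimates as semiquantitative, and report species with no reads as undetected. If later experiments add strains or change the primers or cycling conditions, we will repeat the pure-culture sequencing before reusing this plan.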